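Comparing cancer vaccine antigens in mice is meant to identify the design worth developing. With a potent delivery vector, however, a superior variant can match the original across several doses. Possibly dilution reaches fewer cells while leaving each with more than enough antigen.

Drug assays can produce an equally deceptive blank. Cells crowded with the receptor P2Y1 recruit the signalling protein arrestin before any drug arrives, so a real activator seems inert until receptor levels are reduced. In both settings, oversupply can turn a true difference into a negative result.

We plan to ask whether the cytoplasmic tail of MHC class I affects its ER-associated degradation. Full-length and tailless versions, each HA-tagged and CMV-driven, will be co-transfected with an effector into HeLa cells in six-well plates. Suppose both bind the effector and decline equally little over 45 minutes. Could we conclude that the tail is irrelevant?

This would be a tie between variants made at very high levels, where a shared limit can hide unequal performance. The two substrates match the two antigens, and the effector, like the drug, would have little visible effect. A tail that strongly influences degradation could therefore be declared dispensable.

The conclusion would not follow. Even with abundant effector bound, CMV-driven class I can be largely spared, probably because endogenous degradation factors are overloaded. Put both versions under a weaker promoter such as SFFV U3, because using less CMV plasmid may still overload individual cells. Titrate 50 to 500 ng per well at constant total DNA, select the lowest reliably quantifiable level, and then adjust the effector. Compare the variants once the full-length protein is clearly degraded.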